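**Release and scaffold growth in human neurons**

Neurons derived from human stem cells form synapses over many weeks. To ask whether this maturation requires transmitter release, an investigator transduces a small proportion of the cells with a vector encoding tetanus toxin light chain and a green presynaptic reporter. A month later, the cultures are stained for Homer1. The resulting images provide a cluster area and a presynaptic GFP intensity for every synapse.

The answer depends chiefly on which synapses serve as the reference. Prepare sister wells with a reporter-only vector, matching infection day and labeling density. In both conditions, measure clusters opposite clearly green terminals on GFP-free dendrites. Treat the well as the experimental unit and the differentiation batch as a block.

Unlabeled synapses in the toxin wells make a poor reference because a trace of protease can cleave VAMP2, whereas seeing GFP requires many molecules. No intensity threshold excludes terminals silenced in this way. If half the reference synapses are silent, about half the true effect disappears, regardless of sample size.

Support for this concern is qualitative and may not transfer to human cells. To check, select terminals by bassoon staining and then score loss of intact VAMP2. The silent share of neighbors is approximately (q − b)/(s − b), where q, s and b are the VAMP2-negative fractions among unlabeled terminals in toxin wells, green terminals in those wells, and terminals in toxin-free wells.

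Compare overall activity too, since separate wells may fire differently. This design alone cannot establish that an effect is synapse-specific.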